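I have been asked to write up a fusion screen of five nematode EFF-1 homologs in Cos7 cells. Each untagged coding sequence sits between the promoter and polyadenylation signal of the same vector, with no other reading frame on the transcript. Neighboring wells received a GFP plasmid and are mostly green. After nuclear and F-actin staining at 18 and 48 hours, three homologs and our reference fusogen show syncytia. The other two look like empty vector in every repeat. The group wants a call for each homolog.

The two negatives need the most thought. A weak fusogen can look inactive when its coding sequence is followed by IRES-GFP, even though the protein is unaltered and the cells glow. A tag can hide activity too. Had these plasmids carried either feature, I would retest the bare coding sequences before making any call.

But each homolog is already untagged and alone on its transcript, and the GFP went into different wells. These are the very plasmids I would use for such a retest, so I have nothing to reclone. The reference fusogen shows that these Cos7 cells can fuse, and empty vector gives me the background of multinucleated cells.

I will score the plates as they stand. Three homologs go into the table as fusogenic, graded by the frequency and size of their syncytia. The other two go in as showing no detectable fusion in Cos7 cells through 48 hours. If the group wants to know why, the next questions are whether those two proteins are made and whether they reach the cell surface.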